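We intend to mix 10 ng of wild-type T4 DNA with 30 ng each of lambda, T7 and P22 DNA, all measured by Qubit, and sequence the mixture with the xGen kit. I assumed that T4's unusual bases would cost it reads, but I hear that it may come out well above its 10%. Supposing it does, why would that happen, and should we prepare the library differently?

Expect T4 at roughly 20–35% of reads. In single-stranded ligation libraries such as xGen, it collects about two to three and a half times the share assigned by Qubit. Your other three genomes will stay in proportion to one another.

The cause is unproven. T4's cytosines are hydroxymethylated and glucosylated, and NanoDrop reads its DNA about three times higher than the Qubit dsDNA HS assay does. The modification is responsible for much of that gap. The likely explanation for the extra reads is that the modified bases hinder dye binding, so Qubit reads low and you pipette more T4 than you intend. Shearing or ligation could also favor it.

Changing the preparation would make matters worse. Multiple displacement amplification leaves T4 with a share at least a hundredfold or so below ligation's, and Nextera leaves it two- to tenfold below. Examine the stock instead.

1. RNase-treat and clean the T4 and lambda stocks side by side, because RNA and other contaminants can raise absorbance.
2. Measure each on both instruments, and divide its NanoDrop concentration by its Qubit concentration.
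3. If T4's ratio remains well above lambda's, divide the former by the latter and call the result k. Give the ordinary genomes a k of 1.
4. Multiply each Qubit mass by its k, and divide by the total of those products to predict its read share.

If k came to 3, you would predict 30/(30 + 90), or 25%, for T4, and 25% for each of the others. This is a first estimate that can miss twofold. Pooling by NanoDrop would not guarantee your intended proportions either.

Keep xGen, write down the nominal and adjusted shares before sequencing, and order enough depth for the other genomes with T4 taking about a third of the run.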